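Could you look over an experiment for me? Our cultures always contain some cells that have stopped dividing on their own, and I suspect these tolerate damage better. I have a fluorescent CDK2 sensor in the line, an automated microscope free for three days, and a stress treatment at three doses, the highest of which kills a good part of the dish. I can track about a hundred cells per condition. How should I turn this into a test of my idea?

Most people would first split the cells by their pretreatment signal and compare deaths. That tells you whether starting state predicts survival, but it can miss protection. Damage makes many dividing cells withdraw into quiescence, and their improved survival gets credited to the dividing group.

1. Record the sensor's cytoplasmic-to-nuclear ratio for 16–24 hours before dosing and 48 hours afterward, including in daughters. The later recording matters most.
2. Use whole traces to separate lineages that were quiescent already, those that switched, and those that stayed active. Calibrate cutoffs on untreated cells, and ignore drops just before death.
3. At each dose, show the size and Kaplan–Meier curve of all three classes, along with the two-group result. If switching proves rare, two groups will do.
4. Since switching requires staying alive, repeat the comparison among cells alive at a set time after most switches, counting only subsequent deaths.
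5. Treat wild-type and p21-null cells with stress and vehicle. The nulls lack spontaneous quiescence, so protection predicts a loss beyond any baseline difference. That would be supporting evidence rather than proof.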